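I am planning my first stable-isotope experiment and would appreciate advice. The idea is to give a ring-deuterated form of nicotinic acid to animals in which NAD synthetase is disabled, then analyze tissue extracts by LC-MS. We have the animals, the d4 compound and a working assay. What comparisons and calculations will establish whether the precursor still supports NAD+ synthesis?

Build the experiment around the absolute increase in NAD+ over vehicle. Looking only for labeled product can give a false negative here. Your precursor can form nicotinic acid riboside (NAR), and BST1 can substitute endogenous nicotinamide for its labeled base. The product, nicotinamide riboside (NR), reaches NAD+ without synthetase and without your label.

1. Trace which atoms reach NAD+ by each plausible route, including exchanges.
2. Assign knockouts to vehicle and dosed groups, and do likewise with wild types if possible. The knockout vehicle group is essential, because added unlabeled NAD+ looks identical to what was already there.
3. Measure M+0 through M+4 in absolute units per tissue mass, and correct for natural isotope abundance.
4. For each genotype, compute Δ = dosed mean − vehicle mean for unlabeled, labeled and total NAD+, each with a confidence interval.
5. Conclude that the pool expanded if Δtotal is convincingly positive, whether or not label appears.
6. Measure NAR, NR and nicotinamide isotopologues in those same extracts to find where the label drops out.

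Now interpret the pattern. A predominantly labeled gain means the ring was retained. Expect this in wild types, where it validates the tracer, mostly at M+3 because redox cycling removes a deuterium. If Δtotal roughly equals ΔM+0, and labeled NAR and unlabeled NR both increase, base exchange is supported. An unlabeled gain without those changes is unresolved and might reflect decreased consumption. Should nicotinamide itself become labeled, exchange can introduce label and imitate direct incorporation.

Evidence for the bypass is thin and concerns large oral doses in mice. BST1 needs millimolar NAR to approach full speed, so the route probably matters where the enzyme is plentiful and NAR builds up. Test your own tissue and dose. To attribute a rise to BST1, show that it vanishes when BST1 is also removed.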